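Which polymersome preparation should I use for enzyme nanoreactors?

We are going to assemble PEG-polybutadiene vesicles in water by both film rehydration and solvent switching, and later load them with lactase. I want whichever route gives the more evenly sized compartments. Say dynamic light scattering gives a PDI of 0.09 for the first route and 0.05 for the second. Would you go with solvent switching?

I would keep both routes for now. With PHPMA-based block copolymers in water, a sample containing both spheres and vesicles can have the same low PDI as uniform vesicles. Whether polybutadiene membranes behave that way is unsettled, so regard both of your readings as provisional. The distinction matters for you because a solid sphere has no compartment for lactase.

Start with transmission electron microscopy, preferably cryo-TEM for such soft membranes, and view several fields per preparation. Mixed shapes or widely varying sizes mean that it is not narrow, whatever its PDI.

For preparations that look uniform, get a width from small-angle X-ray scattering, starting around 1.0% w/w. Fit a vesicle model and divide the standard deviation of the mid-membrane radius by the mean. Around 15% counts as relatively narrow and around 30% as broad. Without X-ray access, the first thing to try is measuring several hundred vesicles in the micrographs.

Choose the route that gives vesicles alone with the smaller measured spread, even if it is the one reading 0.09.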